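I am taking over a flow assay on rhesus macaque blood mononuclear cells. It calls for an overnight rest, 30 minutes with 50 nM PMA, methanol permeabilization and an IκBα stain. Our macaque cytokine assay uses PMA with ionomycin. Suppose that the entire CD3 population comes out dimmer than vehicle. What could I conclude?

My only yardstick is a recipe for something that happens hours downstream. An endpoint that needs two signals can have upstream steps that need just one. Cytokines are that endpoint here, whereas IκBα destruction probably needs only the protein kinase C activity that PMA supplies. Judging by the cytokine recipe, I would find a total shift too good to be true, and discard a sound tube as understained.

In human blood cells, this treatment activates NF-κB in essentially every T and B cell without ionomycin, though not robustly in monocytes. For macaques I can only suspect as much. I will confirm antibody cross-reactivity, add phospho-p65, and compare each lineage with its vehicle. Real activation should raise phospho-p65 as IκBα falls, which poor permeabilization would not. If both move that way, I can conclude that PMA alone reached the whole population.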